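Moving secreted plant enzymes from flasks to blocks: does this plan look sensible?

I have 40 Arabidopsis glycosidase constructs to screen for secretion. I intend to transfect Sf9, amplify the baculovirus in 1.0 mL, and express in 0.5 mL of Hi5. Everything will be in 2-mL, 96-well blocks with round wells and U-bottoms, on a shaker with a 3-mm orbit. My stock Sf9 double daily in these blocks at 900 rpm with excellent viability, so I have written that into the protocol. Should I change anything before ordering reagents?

Best answer: Change the speed to 1,200 rpm for every stage, including the Sf9 amplification.

Your growth test used the cells that are easiest to keep suspended. Hi5 are larger, and Sf9 swell once infected. Sinking speed goes with diameter squared, so a cell that becomes 25% wider falls about 1.6 times faster. At 900 rpm, you risk Hi5 that settle and grow poorly, along with settled Sf9 that give inconsistent virus stocks. Either could make a good glycosidase look like a poor secretor.

Here is how I would set it up.

1. Check in the manual that 3 mm is the orbit's diameter. Use 1,200 rpm for growth, transfection, amplification and expression, and resist turning it down to spare infected cells from shear. Both of your volumes suit this speed.
2. Fit breathable seals and incubate at 27 °C and about 70% relative humidity. End each incubation within about four days, since evaporation changes the medium.
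3. Run a pilot with Hi5 at 0.5 mL and visibly swollen, infected Sf9 at 1.0 mL. Stop the shaker and look for sediment at once. Sample the upper liquid, resuspend the well, and sample again. A higher second count means cells were on the bottom.
4. If you want to compare speeds, try 1,000, 1,200 and 1,400 rpm. A range that stops at 1,000 may offer only bad choices. Accept a setting with no sediment, good viability and a dry seal.
5. Compare titer and enzyme yield with flask cultures. If wells disagree, check suspension before remaking any virus. A fluorescent infection marker will show weak wells, and a second amplification can bring them up.

The 1,200-rpm figure comes from one laboratory, and neither the penalty for going slower nor the upper limit is established, so do run the pilot. Validate afresh for square wells, another orbit or volumes outside 0.5-1.0 mL.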